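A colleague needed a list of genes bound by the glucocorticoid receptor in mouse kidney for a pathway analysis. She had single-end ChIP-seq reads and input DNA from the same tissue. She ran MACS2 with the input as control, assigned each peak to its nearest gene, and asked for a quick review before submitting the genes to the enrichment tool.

The gene list should wait. A sparse or uneven input can understate background, so MACS2 may call several times more peaks with it, padding the list. Call peaks with and without `-c`, both at `-q 0.05` with `--nomodel --extsize` set to the measured insert size, and remove blacklisted regions. Inspect the peaks gained with input separately. Do their summits rise above their flanks, and is the motif commoner than in matched random regions? If so, keep the input. Otherwise, annotate the no-control peaks, dropping those with obvious input pileups.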